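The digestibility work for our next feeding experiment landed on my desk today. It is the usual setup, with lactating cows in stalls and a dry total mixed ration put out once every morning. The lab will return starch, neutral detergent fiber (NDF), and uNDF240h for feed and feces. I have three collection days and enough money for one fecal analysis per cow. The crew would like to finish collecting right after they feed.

What I need is feces that stand for all 24 hours. My calculation, on a dry basis, is 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal nutrient / diet nutrient)], so a marker-poor sample drags the answer down. The crew's slot would give me just that. The marker usually sits lowest for four hours after feeding, then climbs to around its peak by hour 12. Starch might not show it, but NDF digestibility could come out a couple of points low across the herd.

Could I switch to evenings? That would probably just reverse the error. Hour 8 should land near the daily mean, so that is my choice for a single visit. If someone can come twice, I'll take hours 12 and 24 together. Either way, pooling equal dry weights across the three days keeps me at one analysis per cow.

These hours aren't firmly established. I'll ask for a few extra analyses of composites gathered every three hours, day and night. If my shortcut keeps missing on the same side within cows, I'll move it.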